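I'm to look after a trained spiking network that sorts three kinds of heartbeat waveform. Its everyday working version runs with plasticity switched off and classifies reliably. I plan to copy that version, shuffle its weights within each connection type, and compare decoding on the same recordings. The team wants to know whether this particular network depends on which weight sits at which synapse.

Shuffling misleads when a collapse is taken to mean that training's improvement required learned connectivity. That claim needs a never-trained random network matched to the final excitation/inhibition balance.

My question concerns only this network, and it already performs well while frozen. With both copies frozen, arrangement is the only difference, so shuffling is the right test. I'll run several shuffles, fit fresh readouts and score held-out heartbeats. If accuracy drops, I'll report that this network depends on its arrangement. If it holds, I'll report that the arrangement is unnecessary.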